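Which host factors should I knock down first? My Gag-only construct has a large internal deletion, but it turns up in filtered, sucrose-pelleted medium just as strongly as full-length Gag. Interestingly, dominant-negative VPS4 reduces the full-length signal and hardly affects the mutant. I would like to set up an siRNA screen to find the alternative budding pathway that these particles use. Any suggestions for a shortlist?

Hold off on the siRNAs until you know that the mutant buds as particles. A Gag deletion can abolish recognizable particles while leaving a heavy pellet band. The suspected route is shedding of Gag-coated membrane, which might also explain your VPS4 result. Your screen could end up mapping that shedding.

Transfect mutant, full-length and empty plasmids, fix at around 48 hours, and have your electron microscopy facility cut thin sections. Use independent transfections, and look inside the cells, along their surfaces and between them. Full-length Gag should give dense round shells about 100 nm across.

If the mutant also gives round buds and detached particles, you have a budding question worth screening. If it gives only wide, dark stretches of membrane, put the pellet under the microscope too, in case the sections missed something. Finding no shells in either means that your phenotype is release of pelletable Gag without recognizable assembly.

The precedent for this is slim and the mechanism unproven, so yours could go either way. A myristoylation-site control will not decide it, since shedding could need membrane binding too.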